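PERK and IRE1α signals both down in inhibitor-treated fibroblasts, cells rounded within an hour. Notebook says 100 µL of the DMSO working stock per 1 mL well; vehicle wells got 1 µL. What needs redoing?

The inhibitor treatment needs redoing, with matched vehicle controls. Adding 100 µL to 1 mL gives about 9% DMSO, against 0.1% in your controls, enough to explain the rounding and both lost signals. If 1 µL was intended, the inhibitor dose was also about 90 times too high.

- Recheck the stock concentration and treat fresh cells with 1 µL of a 1,000× stock per mL, premixed in medium.
- Include thapsigargin with and without inhibitor to confirm target inhibition, and blot total PERK and IRE1α too.
- Give one spare well 100 µL of DMSO alone. Rounding within an hour shows that the solvent is sufficient.

If cells still round with inhibitor at 0.1% DMSO, make a fresh stock and titrate downward.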